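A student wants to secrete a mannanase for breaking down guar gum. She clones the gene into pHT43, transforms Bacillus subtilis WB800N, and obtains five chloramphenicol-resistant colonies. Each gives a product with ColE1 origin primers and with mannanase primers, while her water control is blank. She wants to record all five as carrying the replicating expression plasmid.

Question 1: What should untransformed cells give with the origin primers?

Answer: They should give the same band. Both WB800 and WB800N contain a chromosomally integrated pBR322 derivative, which brings the ColE1 origin, bla, part of tetA, and cat (inactivated by neo in WB800N). A water control cannot reveal this background.

Question 2: Do resistance and the mannanase band together justify her record?

Answer: They do not. Sequences shared with the chromosome allow pHT43 to recombine into it. A cell that integrates the marker and cassette passes both tests without free plasmid, and its lower gene dosage may reduce expression.

Question 3: How can she obtain a clone she can trust?

Answer: Ideally, she should transform a strain free of vector remnants, such as KO7. If she stays with WB800N, she should restreak the five candidates and the untransformed host, digest their walls for 30 minutes at 37 °C with 1 mg/mL lysozyme, and prepare plasmid DNA. She should then run each preparation, with and without restriction digestion, next to her original construct. She should freeze only clones displaying free plasmid and the whole expected set of fragments, both missing from the host lanes.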